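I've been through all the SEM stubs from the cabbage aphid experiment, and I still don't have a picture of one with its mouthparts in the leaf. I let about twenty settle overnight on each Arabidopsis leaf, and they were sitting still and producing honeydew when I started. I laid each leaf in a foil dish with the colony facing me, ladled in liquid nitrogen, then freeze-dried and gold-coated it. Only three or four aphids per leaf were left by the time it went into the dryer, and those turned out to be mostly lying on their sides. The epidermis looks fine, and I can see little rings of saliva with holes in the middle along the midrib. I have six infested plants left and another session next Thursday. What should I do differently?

I'd stop ladling nitrogen over them and freeze through the leaf from the opposite face. The rush of boiling liquid is probably sweeping the aphids off and pulling out their stylets before they freeze. The rings are salivary flanges marking where stylets went in, and together with the honeydew they show that your settling method works.

The simplest change is to support an attached leaf with the colony hanging underneath and pour onto the top, so that the blade shields them. Expect stylets to stay in perhaps a third to a half of attempts. However, the bodies usually snap off, so for whole aphids a cold block may be gentler.

Stand a thick aluminium or copper block in liquid nitrogen, with its top just above the surface, and wait for the vigorous boiling to stop. Gently cut a leaf, fix it colony upwards to thin copper or foil with carbon tape, and wrap the petiole in wet tissue. Leave it covered for an hour or two so that disturbed aphids resume feeding, then set the carrier flat on the block. Work somewhere well ventilated, and keep the block deep in a loosely covered foam box to limit frost.

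The next likeliest loss is in handling, since frozen legs and stylets snap easily. Touch only the carrier, use precooled forceps, and move it into the dryer on the cold block so that it cannot thaw. Vent the dryer and coater slowly, and mount the whole carrier on the stub.

Try both methods on one plant now, photographing leaves before freezing, after freezing and after drying to see where the losses occur. If aphids pull free as they cool, anaesthetise the next lot with a gentle flow of carbon dioxide just beforehand. If they vanish later, concentrate on the transfers. Use three more plants with whichever version works, drying them by Tuesday, and keep two in reserve. Ask now whether cryo-SEM is available as a fallback, since it avoids drying altogether.

Even a perfectly attached aphid hides its mouthparts from above. Choose isolated individuals on the midrib, coat from two or three angles to reduce charging underneath, and tilt the stage to about 45 to 70 degrees. Expect to see the rostrum tip pressed against the leaf, with little or no bare stylet showing.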